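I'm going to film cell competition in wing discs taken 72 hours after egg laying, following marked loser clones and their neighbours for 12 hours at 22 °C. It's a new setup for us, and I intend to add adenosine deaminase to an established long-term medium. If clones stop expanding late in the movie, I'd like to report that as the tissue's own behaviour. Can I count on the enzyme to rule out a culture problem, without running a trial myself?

No. You can start using it without a trial, and you should, but its presence does not prove that a late halt is biological. Its support is bench experience, which has not settled whether it rescues stalled growth.

Make your medium with 8.3 ng/ml enzyme, using 41.5 µl of a fresh 10 µg/ml dilution for every 50 ml. Leave methoprene aside, since young discs were not visibly better for it.

Include discs with neutral clones, and plot their hourly volume growth as ln(V₂/V₁)/(t₂ − t₁). In good cultures, disc proper clones take around eight hours to double. If neutral clones and winners keep growing while losers stop, you have no general plateau to explain.

If everything slows together, share sibling discs between enzyme and vehicle, using one medium batch, and do this on two days. Judge clone growth or mitoses at 8–12 hours. An advantage for the enzyme means you keep it. A stall in both means checking its activity and dose, dissection damage, mounting, light and base medium. Interpret the losers' behaviour against control clones that are still growing.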